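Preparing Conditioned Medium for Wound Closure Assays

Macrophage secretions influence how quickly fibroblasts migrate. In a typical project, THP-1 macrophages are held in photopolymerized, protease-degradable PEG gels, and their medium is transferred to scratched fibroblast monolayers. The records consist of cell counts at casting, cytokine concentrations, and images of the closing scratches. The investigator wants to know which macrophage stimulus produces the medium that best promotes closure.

The ranking is meaningful only if the gels contain living macrophages, which can depend heavily on when differentiation occurs. Embedding ready-made macrophages seems to standardize the source. However, they can die after polymerization conditions that spare monocytes, leaving fibroblasts to respond to material leaked from dead cells.

Produce the macrophages within the gel instead.

1. Encapsulate untreated THP-1 monocytes at 5 million cells/mL in thin gels of 20–40 µL.
2. Culture each gel for 72 hours in 500 µL of RPMI containing 10% serum and 200 nM PMA.
3. Wash at least twice, then stimulate in PMA-free medium. If unstimulated secretion is high, test longer washes or a rest period.
4. Assess survival in parallel gels on days 1, 3, and 7, and confirm CD11b and CD68 expression in cells released with collagenase.
5. Normalize secretion to viable cell number before comparing stimuli.

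Support for this order is limited to one cell line in one soft formulation, and reports elsewhere disagree. Compare survival under both orders locally before collecting medium in quantity.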